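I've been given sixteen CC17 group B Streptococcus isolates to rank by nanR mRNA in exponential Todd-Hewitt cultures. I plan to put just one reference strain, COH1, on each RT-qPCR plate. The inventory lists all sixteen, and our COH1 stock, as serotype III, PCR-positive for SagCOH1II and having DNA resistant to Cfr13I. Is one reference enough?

A nanR reference misleads when it differs from the isolates in SagCOH1II, whose methylation raises that transcript. BM110 lacks the system, for instance, and makes ordinary CC17 carriers look high.

Here the inventory settles the matter. Every strain has the genes, and resistance to Cfr13I shows that the methylation is there, just as in COH1. Carriage cannot skew this comparison, so a second reference is unnecessary. I'll harvest at matched OD600, normalize to gyrA, and rank all sixteen against COH1 alone.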